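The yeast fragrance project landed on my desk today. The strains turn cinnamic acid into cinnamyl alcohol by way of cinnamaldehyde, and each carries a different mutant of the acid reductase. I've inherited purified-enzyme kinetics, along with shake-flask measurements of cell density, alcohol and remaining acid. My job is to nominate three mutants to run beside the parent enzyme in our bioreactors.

What does this choice need to account for? Cinnamaldehyde is reactive, and the yeast must clear it as quickly as it appears. Flasks may never push enough flux to expose an imbalance. I also can't read remaining acid as a demand for speed, because surplus aldehyde can be oxidized back, wasting ATP and NADPH. Three fast mutants could all fail the same way.

So I'll use the flasks only to discard poor growers and titers clearly below the parent's, given the scatter. For the rest, I'll compute v = kcat × S/(Km + S) relative to the parent at low, middle and high substrate levels. I don't know S inside yeast, so I'll compare kcat/Km too.

One vessel is reserved for the slowest mutant still standing, even if it is tenfold less efficient. The top flask producer gets another, and the last fills the biggest hole in the activity range.

Support for this is slim and may not carry over to yeast. I'll sample biomass, acid, alcohol and, if possible, aldehyde throughout, then repeat the winner and try it in fed-batch.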